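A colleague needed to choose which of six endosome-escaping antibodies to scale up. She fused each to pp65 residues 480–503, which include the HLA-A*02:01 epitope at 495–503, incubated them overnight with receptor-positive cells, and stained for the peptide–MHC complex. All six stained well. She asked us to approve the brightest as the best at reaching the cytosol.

A fusion that ends at its epitope's last residue can load surface MHC-I without entering the cell. Hers all end there, so the ranking may mostly reflect background. She should rebuild with about 480–516. The native tail blocks surface loading and makes presentation depend on cytosolic cleavage. It needs at least seven residues, ideally 13–16, because shorter tails can prevent presentation after uptake too. These lengths rest on one epitope and platform, so before ranking she should confirm staining after 18 hours at 37 °C and none after 3 hours at 4 °C.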